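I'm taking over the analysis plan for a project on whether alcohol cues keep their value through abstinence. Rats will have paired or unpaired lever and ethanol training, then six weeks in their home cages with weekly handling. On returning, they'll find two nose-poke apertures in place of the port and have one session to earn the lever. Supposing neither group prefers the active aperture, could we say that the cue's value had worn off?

We would be probing an old memory through a new skill. Such a test needs two things to succeed: the memory must survive, and it must gain control of an unpractised action in the time allowed. Failure of either gives the same blank result.

Our old memory is the link between lever and ethanol, and our new skill is poking. If selective poking is slow to appear, I'd be crediting six weeks of abstinence with a null we might also have obtained after one day.

Indeed, even without a break, ethanol cues can fail a first nose-poke test and succeed in certain later ones, possibly only in sign-trackers, the lever-engaging rats. Curiosity about the apertures is just a candidate explanation, and briefly habituating them is no assurance. Since results aren't uniform across laboratories, and food cues commonly work first time, I need our own time course.

So I couldn't draw that conclusion. I'll ask for four daily unrewarded tests, and for paired and unpaired rats tested likewise without the break. I'll classify sign-trackers before abstinence and prespecify their comparison with other paired rats, analysing group, aperture and session together with correction. I'll argue for lost value only if the paired rats' excess preference, followed over all four tests, is reliably smaller after the break.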